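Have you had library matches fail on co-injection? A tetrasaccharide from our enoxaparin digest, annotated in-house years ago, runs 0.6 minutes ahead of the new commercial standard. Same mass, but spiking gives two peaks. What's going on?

You most likely have two isomers, a familiar problem with heparin libraries. Retention drift cannot explain two peaks in one injection, so treat the old annotation as unconfirmed.

The leading possibilities are a different sulfate position or iduronic versus glucuronic acid. Enoxaparin adds another, because its alkaline manufacture partly epimerizes the reducing-end glucosamine to mannosamine, including in the 1,6-anhydro forms. None of these differences shows in the mass.

First run each sample alone and then mixed 1:1, in the same solvent at low load. If each is single alone and the mixture is double, they are different compounds. If either splits alone, suspect anomers or an impurity. Mild borohydride reduction collapses anomers, although 1,6-anhydro ends will not reduce.

Next, digest a few micrograms of each with heparinase II and compare the products with disaccharide standards. Different products point to sulfate placement or a modified reducing end. Identical products suggest reversed disaccharide order or a uronic acid epimer, since the lyase erases that stereochemistry. Resistance suggests 3-O-sulfation, particularly if your peak came from an exhaustive digest.

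Ask the supplier how the standard was assigned, since its label could also be wrong. If the question remains open, collect enough for proton NMR and HSQC. Meanwhile, list your peak by composition and relative retention, and flag earlier results that depended on its exact identity.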